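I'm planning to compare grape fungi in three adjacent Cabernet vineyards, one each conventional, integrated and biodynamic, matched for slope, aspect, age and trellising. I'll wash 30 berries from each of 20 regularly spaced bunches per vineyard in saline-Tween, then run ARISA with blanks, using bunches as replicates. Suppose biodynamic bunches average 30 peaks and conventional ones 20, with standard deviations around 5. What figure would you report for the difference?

Let's put the arithmetic up first. We have 30 minus 20, which is 10 peaks per bunch. With standard deviations of 5 and 20 bunches on each side, the standard error is the square root of 25/20 plus 25/20, or about 1.6. That gives us a 95% interval of roughly 7 to 13.

Now, neighbouring bunches might share fungi, so do we really have 20 independent observations? To bring the interval down to zero, we would need the standard error to triple, leaving only about two effective observations per vineyard. That would take very strong spatial dependence. Regular spacing across a whole vineyard samples its patches quite evenly and usually estimates its mean at least as well as random sampling. We can plot peak counts by position, but dependence is unlikely to erase a gap of two standard deviations.

A separate question is whether location could be producing the gap. Adjacency, a shared cultivar, and matched slope, aspect, age and trellising remove many obvious alternatives. Still, a hedge, a damp patch or a different history could affect an entire block, and with one vineyard per system we cannot measure that variation. This limits what we can say about the cause, but the measured difference between these vineyards holds either way.

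So we would report that bunches from the biodynamic vineyard had about 10 more ARISA peaks than those from the conventional vineyard (30 versus 20, or 50% more), with a 95% confidence interval of about 7 to 13. We would call this ARISA peak richness, since peaks do not map exactly onto species, and state that the interval applies to these two vineyards at this sampling. Management is a plausible explanation, but estimating a general effect of biodynamic farming would need several independent vineyards under each system.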